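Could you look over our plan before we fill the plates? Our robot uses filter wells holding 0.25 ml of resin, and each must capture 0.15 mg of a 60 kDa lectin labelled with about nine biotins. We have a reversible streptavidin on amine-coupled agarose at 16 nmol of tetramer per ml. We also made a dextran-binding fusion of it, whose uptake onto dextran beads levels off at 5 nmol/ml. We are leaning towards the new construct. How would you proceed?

Most people would try the fusion first, because oriented anchoring spares the sites that amine coupling can damage. However, your wells have a fixed volume, and the fusion puts less than a third as many tetramers in them. A roughly 1.5-fold gain per tetramer cannot repay that.

1. Calculate mg per well as nmol/ml × usable sites × efficiency × target kDa ÷ 1,000 × bed volume in ml. Assume two sites, with efficiencies of 0.5 when coupled and 0.75 when oriented. You get 0.24 mg for agarose and about 0.11 mg for dextran.

2. Load to no more than 80%, which means about 0.19 and 0.09 mg. Only the agarose meets your requirement, so choose it. Half saturating the dextran to allow ligand rebinding would widen the gap.

3. Confirm this before filling the plates, because the efficiencies are tentative for a new target. Apply 0.5 mg to one well for 30 minutes, subtract flow-through and wash protein from the input, and measure the eluate. Repeat at the robot's contact time if that is shorter.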